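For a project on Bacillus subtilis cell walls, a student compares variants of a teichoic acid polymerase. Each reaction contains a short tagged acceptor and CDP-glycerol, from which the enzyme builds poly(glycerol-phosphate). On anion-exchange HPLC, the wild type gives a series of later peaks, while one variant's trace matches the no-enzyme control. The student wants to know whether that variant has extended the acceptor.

**Question 1. When can extended chains hide under the acceptor peak?**

They can hide when neutral galactose, which shortens retention, alternates with glycerol-phosphate, which lengthens it. Such short products need a high-percentage gel.

**Question 2. Does that apply here?**

It does not. Every added residue is charged glycerol-phosphate, so the products elute progressively later.

**Question 3. How should the student score the variant?**

The student should integrate the later peaks as usual and compare them with the controls. This variant shows no detectable extension under these conditions, and no gel is needed.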